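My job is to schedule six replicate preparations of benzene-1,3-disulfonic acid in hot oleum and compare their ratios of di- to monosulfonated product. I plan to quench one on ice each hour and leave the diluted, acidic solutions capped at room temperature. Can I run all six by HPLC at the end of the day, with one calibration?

The samples will wait for unequal times in acid and water. If they kept reacting, the oldest would lose the most of their original product, and I'd mistake age for poor reproducibility. Emodin would make that a real concern: out of oleum, its di- and trisulfonated forms collapse to one monosulfonic acid within about three hours in acetonitrile/hexane, a handy way to gain selectivity before purification.

That reversal, presumably hydrolysis, requires a ring that is easily protonated at room temperature. Mine has no activating groups, and unactivated arenesulfonic acids need hot aqueous acid to desulfonate. After quenching, these solutions never get hot.

I'll keep the hourly schedule, calibrate once, and run all six together as ordinary replicates.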